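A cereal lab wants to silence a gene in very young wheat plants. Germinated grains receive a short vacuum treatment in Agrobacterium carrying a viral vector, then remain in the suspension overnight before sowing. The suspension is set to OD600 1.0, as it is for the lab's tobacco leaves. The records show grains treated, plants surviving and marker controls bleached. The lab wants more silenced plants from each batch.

Each useful grain must receive the vector, survive and develop silencing, so yield is the product of those successive probabilities. Extra bacteria help delivery only until it saturates, while hours of heavy exposure may impair the later steps. That mechanism is unproven, but yield often peaks well below leaf-infiltration densities. For vacuum-treated wheat, start at OD600 0.3, using stock volume = final volume × 0.3 / stock OD600. Before strengthening the vacuum, compare replicate batches above and below that density with timing fixed and empty-vector controls matched. Keep the density that maximises usable silenced plants per grain treated.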